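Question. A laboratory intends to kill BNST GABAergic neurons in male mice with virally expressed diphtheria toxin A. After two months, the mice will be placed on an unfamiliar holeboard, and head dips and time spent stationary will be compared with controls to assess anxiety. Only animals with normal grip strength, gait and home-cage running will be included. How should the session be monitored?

Model answer. Motor weakness is the familiar confound, but the inclusion criteria address it.

They do not address intermittent effects of permanently withdrawing inhibition. An overexcitable brain can work normally most of the day, then seize when challenged and remain subdued afterwards, so screening at another time misses the problem.

Mice lacking these neurons can develop epilepsy in one to two months, probably because the posterior basolateral amygdala loses inhibitory feedback. Novel settings appear to be a trigger. A mouse could thus pass every screen, seize on the holeboard and have its few head dips misread as anxiety.

Since stationary time may be ictal or postictal, the session itself must be monitored by synchronized video and EEG. Fit both groups with frontal and parietal screws and a cerebellar reference, and sample at 1 kHz across several home-cage days, the transfer and the test. Match pauses to discharges and subsequent flattening, report seizure incidence, and compare head-dip rates with and without the affected periods.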